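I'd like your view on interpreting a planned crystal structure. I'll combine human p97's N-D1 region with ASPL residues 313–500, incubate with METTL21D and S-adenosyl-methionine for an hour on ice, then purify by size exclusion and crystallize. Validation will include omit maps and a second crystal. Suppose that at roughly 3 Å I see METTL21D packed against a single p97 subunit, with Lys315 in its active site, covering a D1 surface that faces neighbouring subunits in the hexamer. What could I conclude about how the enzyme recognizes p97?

At roughly 3 Å you can place the domains and trace the interface confidently, although individual hydrogen bonds and the methylation state of the lysine will be less certain. Having Lys315, the known target, in the active site is strong evidence that you have caught a functional complex, since an incidental lattice contact would hardly put it there. Omit maps and the second crystal will support that placement.

Could the missing D2 domain carry the main binding surface? It might add contacts, but your complex will have formed and survived size exclusion without it, so the parts present are sufficient for binding. The enzyme must also engage this part of D1 to reach Lys315, whatever D2 does. An extra contact could alter affinity, but it would not uncover a surface buried between subunits, so the truncation does not change the interpretation.

That buried surface is the informative feature. Superimposing your p97 subunit on the intact hexamer should show METTL21D clashing with a neighbouring subunit. ASPL is known to disassemble p97 hexamers, which explains how the site becomes accessible in your preparation.

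You could conclude that METTL21D recognizes a folded D1 surface around Lys315 on an individual p97 subunit, and that this binding mode requires the ring to be opened, disassembled or not yet assembled. The structure supports a model in which ASPL remodelling exposes the site for methylation.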